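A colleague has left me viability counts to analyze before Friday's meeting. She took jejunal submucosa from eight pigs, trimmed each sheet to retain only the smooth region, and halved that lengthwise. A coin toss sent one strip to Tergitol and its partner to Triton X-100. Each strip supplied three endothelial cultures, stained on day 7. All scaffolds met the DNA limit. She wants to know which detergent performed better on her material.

The essential step is to calculate one paired difference per pig. I will average the three cultures from each strip and subtract the Triton value from the Tergitol value, giving eight differences.

Lengthwise halving causes trouble when it puts smooth tissue in one treatment and wrinkled tissue in the other, because texture can affect endothelial survival more than detergent does. Here she kept only smooth tissue before dividing it, then assigned the halves at random. Both detergents received the same kind of material, and the ordinary paired analysis is right.

I will report the mean difference with its 95% confidence interval, calculated as mean ± 2.365 × s/√8, where s is the standard deviation of the differences. The multiplier comes from the t distribution with seven degrees of freedom. I will plot the pairs to check for an animal that dominates the result. An interval wholly above zero favors Tergitol, one wholly below favors Triton, and one spanning zero leaves the ranking unresolved. The conclusion will apply to day-7 viability on smooth jejunal submucosa.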